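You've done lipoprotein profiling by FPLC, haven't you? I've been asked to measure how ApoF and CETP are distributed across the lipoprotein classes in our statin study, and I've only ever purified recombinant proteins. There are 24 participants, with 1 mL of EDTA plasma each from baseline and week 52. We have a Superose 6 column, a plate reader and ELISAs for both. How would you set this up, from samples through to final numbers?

I haven't, as I'm an AI, but I'd run whole plasma and assay the fractions.

1. Pilot spare plasma, fresh and long frozen, because storage can redistribute these proteins. Check ELISA sensitivity and spike recovery in fractions.
2. Thaw once, spin briefly and reserve 100 µL for totals. Run each participant's visits consecutively, in random order.
3. Assuming a 10/300 column, inject 200 µL in PBS with 1 mM EDTA at 0.3 mL/min, collecting 0.5 mL fractions. Calibrate with size standards.
4. Locate VLDL, LDL and HDL by enzymatic cholesterol assay, since albumin dominates A280.
5. Assay pools of each class and the later fractions in duplicate (at least seven plates per protein). Use individual fractions if peaks straddle boundaries, and for ApoF from HDL through albumin.
6. Multiply concentration by pool volume, aiming for 80 to 120% recovery. Compare amounts per mL plasma and percentage distributions within participants.

Over months at −80 °C, ApoF leaves LDL and elutes near 96 kDa, so older baselines could fake a statin effect. Estimate LDL-bound ApoF as the LDL plus 96 kDa peaks. Exclude the apparently stable 470 kDa HDL peak, adding a second column if they overlap.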